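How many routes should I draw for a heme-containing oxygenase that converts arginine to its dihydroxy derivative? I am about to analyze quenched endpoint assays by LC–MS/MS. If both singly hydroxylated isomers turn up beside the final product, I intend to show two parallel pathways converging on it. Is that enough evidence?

No. Left at room temperature, these supernatants lose their dihydroxyarginine within a week and gain monohydroxy signal, so an apparent intermediate may partly come from your final product. Seal protein-free aliquots with an internal standard, and quantify each isomer right away, one assay length later and a week later.

If an isomer's rise over one assay length accounts for its starting level while dihydroxyarginine declines, draw it as a likely decay product. If it rises too slowly, sample the reaction early, and draw direct formation if it precedes the dihydroxy product.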